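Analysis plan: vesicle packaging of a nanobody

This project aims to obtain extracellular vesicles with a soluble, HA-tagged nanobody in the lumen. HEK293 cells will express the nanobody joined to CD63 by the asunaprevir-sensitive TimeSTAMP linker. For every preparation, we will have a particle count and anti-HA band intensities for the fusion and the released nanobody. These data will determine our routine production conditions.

The customary scheme inhibits cleavage during loading and then washes out the drug, but this leaves cargo almost wholly anchored despite prolonged warming. We will therefore produce vesicles without asunaprevir, as cleavage appears slow enough to permit loading. A 3 µM culture will provide only an uncleaved reference. Conditions will be ranked by free nanobody per particle, with free/(free + fusion) considered fixed at isolation. Because that assumption derives from Cre, we will check it after 24 hours at 37 °C. Low yields will prompt recloning with a DnaB mini-intein.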